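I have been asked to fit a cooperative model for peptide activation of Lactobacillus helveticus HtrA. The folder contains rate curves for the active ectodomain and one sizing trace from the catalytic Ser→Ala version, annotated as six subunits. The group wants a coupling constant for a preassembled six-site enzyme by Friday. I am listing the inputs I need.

My subunit count must come from the enzyme that produced the rates. Replacing the catalytic serine can make a monomeric HtrA purify as a hexamer, though how often is unknown. Washing out bound peptides would leave any effect of the substitution untested. I will therefore size intact, active wild type without peptide, beside the mutant at matched concentrations, and divide apparent by sequence mass. I will not fall back on three sites either, since Gram-positive ectodomains can rest as monomers. If ours does, the model must start there and allow for peptide-induced assembly.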